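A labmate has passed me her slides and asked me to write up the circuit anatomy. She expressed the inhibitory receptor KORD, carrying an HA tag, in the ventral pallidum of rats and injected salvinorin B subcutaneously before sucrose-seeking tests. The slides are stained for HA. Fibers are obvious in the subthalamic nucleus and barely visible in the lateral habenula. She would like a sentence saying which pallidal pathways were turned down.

A tag attached to a receptor reveals only the places where that receptor builds up. Habenular axons could be plentiful and still carry too little HA to see, even with amplification. Since the drug reaches pallidal cell bodies, their output could have fallen anyway. I can't yet write "mainly subthalamic."

What I need most is a map from a free, cell-filling reporter. I'll ask whether her vector also makes one. Otherwise I need reporter-only rats matched for serotype, promoter, titer, volume, coordinates and expression time. I'll verify that similar pallidal cells are labeled, then process corresponding target sections alike. Wherever the filler reaches beyond HA, I'll count the region as possibly affected. The evidence I know for this gap is qualitative and concerns hM4Di-mCherry, so KORD needs its own comparison.

Calling the habenula spared would take release measurements with and without drug. Crediting the behavior to subthalamic-projecting cells would take restricted expression and a retest.

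For now I'll write: "HA staining was prominent in subthalamic fibers, but inhibition may have included other outputs, including the habenular projection."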